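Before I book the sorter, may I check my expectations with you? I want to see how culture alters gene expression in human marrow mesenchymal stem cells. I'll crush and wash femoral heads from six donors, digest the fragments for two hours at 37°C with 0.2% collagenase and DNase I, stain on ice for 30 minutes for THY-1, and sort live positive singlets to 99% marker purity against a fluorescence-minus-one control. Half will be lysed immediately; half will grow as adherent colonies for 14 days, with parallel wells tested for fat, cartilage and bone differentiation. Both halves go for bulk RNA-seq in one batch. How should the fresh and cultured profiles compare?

Your comparison depends on the fresh and cultured halves representing the same cells, so I would look first at what THY-1 selects. In a femoral head digest it marks colony-forming stromal cells, but also other fibroblastic and bone-lineage cells, some endothelial cells, haematopoietic stem and progenitor cells, and a few lymphocytes. Washing the fragments reduces the blood-lineage contribution without eliminating it. Your 99% purity means 99% THY-1-positive, and colony founders will probably be a small minority of those cells.

The fresh library will average that whole mixture, while the day-14 library will come from the descendants of the few cells that attached and proliferated. Even a few percent of blood or endothelial cells can produce enormous apparent fold changes when their specific transcripts vanish. Successful differentiation in the parallel wells won't resolve this, because it tests only what grew out.

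The two-hour digestion at 37°C adds a smaller, more recognisable problem. It induces genes such as FOS, JUN, EGR1 and heat-shock genes, which will then appear to be switched off by culture.

I would expect the profiles to separate strongly, with blood-lineage, endothelial, niche and digestion-response transcripts higher in fresh samples, and proliferation, cytoskeletal and some matrix genes higher after culture. Some of that will be real adaptation, such as falling CXCL12, but this design cannot separate it from selective outgrowth, so you couldn't read the list as changes within stem cells.

Before booking, add LNGFR (CD271) and exclude CD45, CD31 and CD235a, then sort LNGFR and THY-1 double-positive cells for both halves and measure their colony-forming frequency. Even that gate is only an enrichment, so single-cell RNA-seq of the fresh fraction would best identify the stromal population to compare. Giving an aliquot of cultured cells the same digestion and sort would help flag the handling genes.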